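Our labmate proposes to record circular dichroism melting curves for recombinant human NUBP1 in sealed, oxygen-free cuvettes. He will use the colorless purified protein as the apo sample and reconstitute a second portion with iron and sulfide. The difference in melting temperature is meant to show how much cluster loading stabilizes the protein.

His reference needs checking. Nearly cluster-free NUBP1 can already be entirely dimeric, whereas chelated protein is monomeric until cluster binds. His comparison could miss whatever pairing contributes to stability.

He should give it an overnight, room-temperature incubation in 100 mM pyridine-2,6-dicarboxylic acid and 25 mM MOPS, pH 7.0. Gel filtration should show monomer for this sample and a folded mutant lacking the shared cysteines, but dimer for untreated and salt-matched controls. After chelator removal, reconstitution should restore dimer only with sulfide and the site intact. With that confirmed, he should melt the treated monomer against its freshly reloaded counterpart.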